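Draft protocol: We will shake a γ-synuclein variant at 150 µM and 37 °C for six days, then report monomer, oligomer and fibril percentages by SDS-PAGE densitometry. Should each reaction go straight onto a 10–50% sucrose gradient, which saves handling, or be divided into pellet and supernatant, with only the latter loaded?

Comments: Direct loading identifies related forms by depth alone, and things that stop together get counted together. Likewise, an opened circular plasmid can land on a linear plasmid's gel band, so two pass for one.

Here, dense oligomers can join fibrils in 50% sucrose, inflating the fibril percentage at their own expense. Their abundance depends on the variant, but they resist pelleting in plain buffer, so take the second route.

1. Reserve unspun sample, then spin without sucrose at 100,000g for 30 minutes.
2. Divide supernatant concentration by total concentration to get s. The fibril fraction is 1 − s.
3. Immediately run the supernatant on the gradient at 113,000g for 4 hours, beside fresh monomer.
4. Apportion s between the monomer zone and everything deeper, which counts as oligomer.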